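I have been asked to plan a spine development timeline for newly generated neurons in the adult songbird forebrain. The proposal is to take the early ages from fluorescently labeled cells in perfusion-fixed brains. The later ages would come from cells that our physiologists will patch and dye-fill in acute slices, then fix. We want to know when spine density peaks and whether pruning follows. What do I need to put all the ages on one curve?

My main concern is that the preparation changes partway along the age axis. In mice, three-week-old adult-born dentate granule cells filled in slices show a little over half the spine density of perfusion-fixed ones, and a brilliant fill is no guarantee against the shortfall. A similar gap in birds would look like pruning just where our methods switch. I should be prepared for one, though its presence and size in these neurons are for me to measure.

I will first try to cover every age with a single preparation. Where both are available, I will match cells for age and dendritic region and divide filled density by perfused density. I need that ratio at early and late ages, since I cannot assume it stays constant. Counting the same antibody-stained label at matched depth in perfused, unpatched slice and filled cells, along with the dye channel, will show where any deficit enters.

I will not borrow a correction from mice. I will request perfused brains at every age and plot the filled cells separately.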